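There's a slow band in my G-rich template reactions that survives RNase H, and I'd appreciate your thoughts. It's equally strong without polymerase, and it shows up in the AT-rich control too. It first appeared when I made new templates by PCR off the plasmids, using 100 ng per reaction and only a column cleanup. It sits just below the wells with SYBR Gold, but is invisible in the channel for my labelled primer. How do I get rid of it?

It's almost certainly plasmid carried over from the PCR. A column retains plasmid along with your product, and 100 ng is plenty to see with SYBR Gold. That explains why the band is unlabelled, runs slowly and doesn't depend on transcription or sequence.

To rescue your current templates, add 10 to 20 units of DpnI per 50 µl in its recommended buffer, incubate for an hour at 37 °C and repeat the cleanup. DpnI cuts methylated plasmid from ordinary dam-positive E. coli strains and leaves the PCR product intact. Small vector fragments can come through the column, so gel-purify the product if they run near your bands of interest. Avoid heating the G-rich template while dissolving the slice, and cut it out under blue light to avoid UV damage.

For new preparations, use 0.1 to 1 ng of plasmid per 50 µl PCR and about 25 to 30 cycles. That alone should make the band negligible, and you can add DpnI directly to the finished PCR before cleanup as insurance.

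To confirm the cause, run untreated template, DpnI-treated template and a few nanograms of the parent plasmid side by side. The slow band should match the plasmid and disappear with DpnI. If it survives, check that your strain is dam-positive and that the enzyme cuts the plasmid alone. If the band runs differently from the plasmid, it could be bacterial genomic DNA from the miniprep. Gel purification removes either contaminant, so that is your fallback.

Your existing measurements in the primer channel are probably usable, since the plasmid is invisible there. However, it presumably carries the same promoter, so it can compete for polymerase and make extra RNA, and it also inflates your A260 reading. Requantify the cleaned templates and repeat one key comparison before pooling old and new data.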